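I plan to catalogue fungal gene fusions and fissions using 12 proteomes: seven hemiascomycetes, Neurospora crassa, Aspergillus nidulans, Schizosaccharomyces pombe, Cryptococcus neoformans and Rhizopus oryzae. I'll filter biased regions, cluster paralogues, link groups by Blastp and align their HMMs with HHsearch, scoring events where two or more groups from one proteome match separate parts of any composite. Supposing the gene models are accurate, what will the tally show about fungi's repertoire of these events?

The tally will be a lower bound shaped by these 12 species, probably well short of the fungal repertoire.

You only score an event when your sample contains both the composite and its separate parts. An ancient fusion shared by a large clade will appear almost whichever representatives you pick, but a recent one may be visible through just one genome. Would that lose much? It wouldn't if most events were ancient or your sampling were dense. But fusions and fissions keep arising along every branch, and seven of your species come from one yeast group. Cryptococcus alone represents the basidiomycetes, Rhizopus alone represents the earlier-diverging lineages, and there are no chytrids. Hundreds of millions of years of independent history go unsampled, so I'd expect each added distant genome to reveal new events, however accurate the gene models.

I'd drop each species in turn to see how many events vanish, and plot events against genomes included. Report the total as events detectable in this set, and allow for uneven sampling when comparing clades.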